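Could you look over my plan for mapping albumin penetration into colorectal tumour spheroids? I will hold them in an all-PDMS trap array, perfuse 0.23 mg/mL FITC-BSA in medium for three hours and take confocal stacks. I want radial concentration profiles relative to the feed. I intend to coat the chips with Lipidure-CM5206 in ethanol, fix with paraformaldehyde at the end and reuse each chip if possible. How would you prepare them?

Change the coating solvent to one volume of absolute ethanol plus nine volumes of chloroform. PDMS coated with this polymer from ethanol alone can still adsorb albumin from medium, as bare PDMS does. In your array, that would remove tracer on its way to the spheroids and put fluorescent walls beside the rims you want to measure. Coating from the mixture leaves less albumin on the walls.

1. In a fume hood, dissolve Lipidure-CM5206 at 0.5 wt% in the mixture. Chloroform is toxic and swells PDMS.
2. Fill a spare array, try a brief contact time and drain it. Look for distorted traps or lifted bonds before coating your working chips the same way.
3. Dry the chips thoroughly. You could begin with overnight venting and then vacuum, although that schedule has not been validated.
4. Autoclave the dry chips at 120 °C for 20 min.
5. Load the spheroids and perfuse as planned. The coating's benefit holds at your albumin concentration over a few hours of flow.
6. After fixation, remove the spheroids, wash with ethanol and heat-sterilise. Albumin adsorption stays low through several such rounds. Fixative could still remain, so watch the health of each new batch of spheroids.

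If you have a strong reason to avoid chloroform, test your own ethanol procedure first. Prepare three empty chips, one coated from each solvent and one untreated. Dry, clean and sterilise them as you would for spheroids. Perfuse your FITC-BSA medium for 3 h, rinse with water and image at identical settings. Ethanol is acceptable only if its chip is as dim as the ethanol/chloroform chip and clearly dimmer than the untreated one.

Otherwise, coat all the trap arrays from ethanol/chloroform before collecting your first profile.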